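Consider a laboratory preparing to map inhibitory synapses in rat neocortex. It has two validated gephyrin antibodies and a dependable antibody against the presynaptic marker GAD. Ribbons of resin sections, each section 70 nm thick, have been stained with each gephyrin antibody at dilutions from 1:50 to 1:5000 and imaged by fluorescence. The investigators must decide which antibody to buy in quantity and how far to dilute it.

These decisions require different measurements. Dilution is chosen by how many synapses are detected per unit volume, whereas antibodies are compared mainly by the fraction of their puncta at synapses.

One might expect that fraction to collapse into background as a stain weakens, leaving a peak at the ideal dilution. With normalized, size-filtered detection, however, synaptic and nonsynaptic puncta tend to fade together. A hundredfold dilution can leave the fraction almost unchanged while cutting density about two- to eightfold.

The analysis proceeds as follows.

1. Align at least three consecutive sections co-labeled for gephyrin and GAD.
2. Express each pixel as a foreground probability, p = Φ((intensity − mean)/SD). Here Φ is the standard normal cumulative distribution, and the mean and SD come from that channel's own image.
3. Multiply probabilities over 0.2 × 0.2 µm and require signal in two consecutive sections. Reserve single-section detection for sparse targets or poor alignment, because it often blurs rankings.
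4. Combine the two channels' probabilities within 0.6 µm, as these markers lie on opposite sides of the synapse. Colocalized markers would take 0.2 µm.
5. Threshold at 0.9 initially, examine a small region by eye, and apply the final cutoff everywhere.
6. Calculate density = detected synapses/volume and fraction = detected synapses/gephyrin puncta.
7. Give each antibody a dilution that preserves density, tolerating losses only for a substantial gain in fraction.
8. Prefer the antibody with the higher fraction, letting density settle a tie.

Densities far above 0.15 inhibitory synapses per µm³ suggest nonspecific binding. Highly variable punctum volumes suggest clumping, and fractions above one indicate split puncta. The fraction also reflects real extrasynaptic protein and cannot rule out cross-reactivity.

The evidence for flatness is slim and comes from mouse cortex, so both curves should be plotted for the rat tissue. Fixed intensity thresholds, poor antibodies or greater dilution may give different behavior.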